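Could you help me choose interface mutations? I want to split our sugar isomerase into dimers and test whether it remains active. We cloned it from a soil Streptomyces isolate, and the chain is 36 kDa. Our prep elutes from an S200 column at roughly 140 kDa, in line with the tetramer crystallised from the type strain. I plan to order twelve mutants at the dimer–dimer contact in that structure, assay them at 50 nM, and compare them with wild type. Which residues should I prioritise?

Ordinarily one would accept 140/36 as four and pick buried residues from the crystal, but that count is too weak to build twelve mutants on. Columns measure hydrodynamic size, and a compact or labile 216 kDa hexamer can elute at 140 kDa. You might mutate a contact your enzyme doesn't use. Wild type might also be dimeric already at 50 nM, which would empty the comparison of meaning. I would proceed in this order.

1. Align your isolate against the type strain's construct before ordering anything. Flag cysteine differences, because just one can redirect assembly. This is probably rare, and paired SDS-PAGE lanes, reduced and unreduced, will reveal any linked chains. If you find them, compare intact complexes with and without DTT, or substitute that cysteine first.

2. Put your main effort into direct wild-type masses. Use mass photometry in assay buffer at 50–100 nM, bearing in mind that 36 kDa monomers are borderline for detection. Add native MS in volatile buffer across roughly 0.2–40 µM, taking abundances as relative. MALS is useful too, but cannot separate the contributions to a merged peak.

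3. Follow the populations across dilutions and over the duration of your assay. Movement signals equilibrium, with Kd = [monomer]²/[dimer] for a simple dimerisation. A static mixture hints at covalent or kinetic locking. Confirm that the instruments agree where their concentrations are closest.

4. If the assembly differs from the crystal's, generate candidates in AlphaFold Multimer with several stoichiometries. Vet those beyond ipTM 0.85 for clashes and partial symmetry, knowing that hexamers can defeat it. Test them by whole-curve SAXS mixture fitting if available, as the forward-scattering average cannot identify species.

5. Now choose buried contact residues in the assembly you actually observed, and weigh the mutants in the same way.

Publish each activity alongside the species present, with variant, concentration, buffer and redox state. For now, treat the tetramer as a working assumption.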